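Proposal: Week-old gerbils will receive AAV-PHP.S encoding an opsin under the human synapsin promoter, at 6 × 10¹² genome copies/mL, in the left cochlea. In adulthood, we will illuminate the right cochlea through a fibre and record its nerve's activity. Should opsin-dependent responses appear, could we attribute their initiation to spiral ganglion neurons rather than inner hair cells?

Review: This attribution leans on one identifier, which misleads whenever something else qualifies. Routine bacterial typing, for example, can mistake a mouse's resident staphylococci for an introduced strain.

For that error to arise here, inner hair cells must express the opsin. In an injected neonatal gerbil cochlea most can, despite the neuronal promoter, possibly because of the high local dose. You, however, will inject the left ear and test the right. With this vector, age and titre, the opposite ear shows expression in neurons and none in inner hair cells. The evidence is limited, but it covers your conditions. The neuronal reading is reasonable, and the recordings can proceed as proposed.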